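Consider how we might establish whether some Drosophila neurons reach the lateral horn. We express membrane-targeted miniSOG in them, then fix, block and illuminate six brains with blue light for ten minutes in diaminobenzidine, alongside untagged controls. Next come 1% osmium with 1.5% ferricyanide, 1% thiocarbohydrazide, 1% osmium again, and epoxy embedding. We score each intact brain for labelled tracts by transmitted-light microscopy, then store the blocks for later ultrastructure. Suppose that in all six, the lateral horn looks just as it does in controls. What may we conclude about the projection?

Let's follow what the brain will look like by the time you score it. Photo-oxidation leaves a brown diaminobenzidine polymer in the labelled neurons, visible against pale tissue. Osmium darkens that polymer, but it also reacts with membrane lipids throughout the brain. Ferricyanide enhances membrane staining, and thiocarbohydrazide binds the deposited osmium and captures another layer in the second bath. Epoxy will not clear that metal.

For your readout to work, enough light must pass through the brain to distinguish a thin tract from its surroundings. Here you have very roughly 100 to 200 micrometres of membrane-rich tissue, given a stain designed to load it heavily. Tagged and control brains will both be essentially opaque black, so their lateral horns will look alike whether or not labelled axons are present.

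Weak expression or poor photo-oxidation at depth could also give a false negative. Ten minutes is a plausible exposure, so I would not assume it failed, but the opacity prevents you from checking even the cell bodies as a positive control.

You can therefore conclude nothing about the projection from this comparison, and six matching brains do not show that it is absent. The blocks should still be useful: cut sections through the lateral horn and look for dense labelled profiles by electron microscopy against the controls, confirming the label in a region these neurons are known to occupy. X-ray microtomography may help locate larger tracts first. In new brains, image the fluorescence before photo-oxidation and score the brown product before adding any osmium.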